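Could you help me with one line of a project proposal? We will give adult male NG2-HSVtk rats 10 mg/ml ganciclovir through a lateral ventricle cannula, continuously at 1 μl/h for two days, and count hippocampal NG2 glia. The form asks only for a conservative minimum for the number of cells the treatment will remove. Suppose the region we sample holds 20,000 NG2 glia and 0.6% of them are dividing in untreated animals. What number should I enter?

Enter about 120 cells, calculated directly from the resting division rate.

That rate causes trouble when it is used to forecast how many cells will survive. In these rats, your regimen removes over 99% of hippocampal NG2 glia in two days, even though ganciclovir mainly kills dividing cells and under 1% of the glia divide at rest. But your form asks only for a minimum. Any extra division after killing begins, or any killing without division, would only add to the loss, so the resting rate serves as a floor.

First, make sure that the cell total and the dividing fraction refer to the same region in untreated rats of the same age and sex.

Second, multiply them. The minimum number removed is the starting number times the resting fraction in division, which here is 20,000 × 0.006 = 120. This counts only the cells that are already vulnerable when the drug arrives. It needs no correction for later rounds of killing.

Third, word the entry as a bound, for instance, "We expect to remove at least about 120 NG2 glia from the sampled region." Do not subtract it from 20,000 and present the remainder as the expected number of survivors. Keep it out of the welfare section too, which should allow for near-complete ablation and substantial neuronal damage.

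Fourth, measure the actual depletion when the work starts, since results differ between labs. Give transgenic littermates ganciclovir or vehicle for two days, and compare cell density in the hippocampus on the infused side. Score only cells carrying both NG2 and Olig2, so that pericytes, which also express NG2, stay out of the count.

For the line you have to fill in today, the simple multiplication is the right calculation. Submit 120 and call it a conservative minimum.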